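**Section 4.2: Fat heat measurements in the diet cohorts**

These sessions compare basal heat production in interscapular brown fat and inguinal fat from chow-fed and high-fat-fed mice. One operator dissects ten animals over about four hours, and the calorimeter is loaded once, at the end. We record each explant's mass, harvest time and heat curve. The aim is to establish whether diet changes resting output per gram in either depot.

1. Bring high-glucose DMEM with stabilized glutamine, HEPES and 1% bovine serum albumin to 37 °C. Submerge explants immediately and keep them at that temperature, because warm, fed tissue retains approximately its fresh baseline.
2. Keep these samples off ice, even in BIOPS. Cold storage can cost brown fat half its basal heat, and brief rewarming does not restore it.
3. Alternate diets during dissection to balance waiting times. Load within six hours, since longer holds are unvalidated.
4. Weigh the pieces, aiming for 4–22 mg of brown fat or 40–175 mg of inguinal fat. Add (200 − mass in mg) µL of assay DMEM to keep oxygen availability comparable.
5. Seal, equilibrate for about 45 minutes and subtract medium-only blanks. Compare heat per gram over one early window, because cumulative curves can flatten later.
6. Include freshly cut tissue matched for diet and depot, and report the held-to-fresh basal ratio with its confidence interval. Support for warm holding is limited, so small losses remain possible. Never substitute an isoproterenol test, which tissue with a depressed baseline also passes.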